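On a detergent agarose gel, two batches of vesicles carrying an aggregating yeast protein can look alike although their small assemblies differ greatly. The gel keeps only what withstands detergent, and separates small species poorly. Cross-linking beforehand exposes the difference. So an unchanged readout vouches only for the forms that the method can display.

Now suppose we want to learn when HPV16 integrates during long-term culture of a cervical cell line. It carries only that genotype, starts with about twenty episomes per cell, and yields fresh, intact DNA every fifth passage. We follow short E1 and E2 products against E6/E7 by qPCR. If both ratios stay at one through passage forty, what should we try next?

You might grow the cells for longer. But we are again judging sameness through a restricted view, and whatever changes outside it goes unrecorded. Our two products are the gel, and genomes broken elsewhere are the small assemblies. We could declare the culture episomal long after an integrant had taken over.

Unlike the vesicles, our samples need no extra preservation. They need wider inspection, since a ratio falls only when a break or deletion interrupts an amplicon. Return to the stored DNA and cover E1 through L1, late genes included, with five closely adjoining amplicons of 1–2 kb, each with a standard curve. Plot each passage's lowest ratio to E6/E7. Look for a fall to 0.9 or below that intact controls don't show, and sequence junctions from that passage, because a deleted episome can also lower a tile.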